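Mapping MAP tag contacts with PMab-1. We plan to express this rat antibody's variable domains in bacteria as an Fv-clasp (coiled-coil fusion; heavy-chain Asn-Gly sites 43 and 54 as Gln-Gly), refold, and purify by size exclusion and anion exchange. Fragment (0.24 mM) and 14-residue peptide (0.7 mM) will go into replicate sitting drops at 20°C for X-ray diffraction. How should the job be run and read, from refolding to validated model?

The Fv-clasp format was designed for conventional antibody variable domains. It relies on each domain refolding around its internal disulfide, on the coiled coil stabilising their natural pairing, and on binding needing neither constant domains nor glycans. A rat antibody against a short linear peptide should meet these conditions. Mispaired chains are possible, but they mainly cost yield, and the two columns should remove most of them.

The substitutions deserve a closer look. They remove deamidation-prone sites that could make the protein heterogeneous during crystallisation. Position 43 lies in framework away from the binding site, whereas 54 lies in CDR-H2 and could contact peptide or influence the loop. To mislead, that extra methylene would have to rearrange the binding mode, which is much less likely than a modest affinity change. Occupancy is also forgiving: with about 0.46 mM peptide in excess, even a dissociation constant of 10 µM would give roughly 98% saturation.

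The plan should therefore work as written, subject to finding crystals. Solubilise both chains from inclusion bodies, refold them together at equimolar ratio by dilution into redox buffer, and collect the heterodimer, expected at roughly 37 kDa. Take a single anion-exchange peak, check it on reducing and non-reducing gels, and compare its peptide binding with the parent antibody's. Incubate with peptide, screen at 20°C, optimise hits and cryoprotect with peptide present. Solve by molecular replacement, searching with the variable domains and coiled coil separately, and build peptide only into clear difference density. Validate with R-free, geometry and a peptide omit map, leaving disordered ends unmodelled. Well-ordered contacts can then be read as PMab-1's recognition of the tag, after excluding lattice contacts and noting any that involve Gln54. Alanine substitutions in the peptide will show which contribute most to binding.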